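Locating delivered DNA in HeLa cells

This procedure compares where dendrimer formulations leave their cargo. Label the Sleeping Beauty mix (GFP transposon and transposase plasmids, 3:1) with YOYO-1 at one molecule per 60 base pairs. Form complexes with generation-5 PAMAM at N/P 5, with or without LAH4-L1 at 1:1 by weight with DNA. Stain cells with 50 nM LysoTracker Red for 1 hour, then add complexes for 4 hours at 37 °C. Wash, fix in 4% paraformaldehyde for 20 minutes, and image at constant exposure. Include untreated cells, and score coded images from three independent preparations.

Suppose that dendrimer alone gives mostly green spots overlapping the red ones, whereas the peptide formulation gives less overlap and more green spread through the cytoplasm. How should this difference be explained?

YOYO-1 fluoresces strongly when intercalated in DNA and very weakly when free, so green marks the delivered plasmid. LysoTracker Red accumulates in acidic late endosomes and lysosomes. Green spots overlapping red therefore represent cargo held in those compartments, while green spread through the cytoplasm represents cargo outside them. LAH4-L1 is a histidine-rich amphipathic peptide that becomes protonated as endosomes acidify and then destabilises their membranes.

The transposon also encodes GFP, so could the diffuse green be newly made protein? That would require uptake, escape, nuclear entry, transcription, translation and chromophore maturation to yield a signal rivalling the label within 4 hours. Expression after this kind of transfection is barely beginning by then and usually builds over a day or two, whereas each plasmid arrives carrying roughly a hundred bright dye molecules. Fixation stops further expression, so GFP is too small a contribution to explain the pattern.

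The difference is best explained by improved endosomal escape with LAH4-L1. With dendrimer alone, most of the visible DNA is taken up but remains in endosomes and lysosomes at 4 hours. With the peptide, more is released into the cytoplasm. For each formulation, report the fraction of green signal overlapping red and the proportion of cells with diffuse green, summarised across the three independent preparations.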